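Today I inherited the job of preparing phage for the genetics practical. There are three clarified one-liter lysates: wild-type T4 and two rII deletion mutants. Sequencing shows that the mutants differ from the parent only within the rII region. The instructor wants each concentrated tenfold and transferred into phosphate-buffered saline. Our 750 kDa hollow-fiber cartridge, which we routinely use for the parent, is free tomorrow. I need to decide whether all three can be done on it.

I would hesitate if the heads were altered, particularly in a gp24 bypass strain also missing Hoc. That combination can lose infectivity during pumped filtration and would go on a gravity size exclusion column. These deletions are confined to rII, however, so all three strains build the same wild-type head, with gp24 and Hoc in place. Our experience with the parent applies. I will use the cartridge at the usual settings, clean it between strains, and titer the finished stocks as always before handing them over.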